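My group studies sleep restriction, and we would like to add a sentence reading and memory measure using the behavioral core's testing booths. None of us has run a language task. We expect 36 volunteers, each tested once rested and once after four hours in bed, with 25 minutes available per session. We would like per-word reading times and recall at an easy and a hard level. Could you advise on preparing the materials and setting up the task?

I would use self-paced reading with recall after each small set of sentences. Volunteers press the space bar to reveal each word, which gives per-word times, and then answer cued recall questions. Use sets of two sentences for easy and four for hard, so that memory load changes while the sentences stay comparable. Avoid lengthening sentences for the hard level, since people may read each word faster in longer sentences, which would confound your timing comparison.

Write 96 unrelated sentences of 10 to 14 words on a common pattern, such as "The baker left a green umbrella beside the station on Monday," plus practice items and spares. Divide them into two forms matched on length and word frequency, so nobody sees a sentence twice. Each form gives eight easy and eight hard sets. Probe each sentence once for a one-word typed answer ("What did the baker leave?"), varying the detail requested. With practice, this should take about 20 minutes.

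PsychoPy or E-Prime will do, whichever the core supports. Use a moving window with monospaced text on one line, and log every word's time and position. Mix easy and hard sets, announcing the size beforehand. Cross sleep order with form order, giving nine volunteers per combination, and rotate sentences through both difficulty levels.

Pilot on six to eight rested people, aiming for roughly 85 to 90% recall on easy sets and 60 to 70% on hard ones, and adjust set size if needed. Test at the same clock time about a week apart, with consistent caffeine rules and actigraphy to confirm sleep. Practice at screening will reduce learning between visits.

Score recall blind, with rules for synonyms and typos fixed beforehand. Analyze log reading times and recall accuracy with mixed models including participants and items. Count very long pauses separately before trimming, because lapses may be part of your sleep effect. Make the overall sleep effect primary, since 36 people give less power for its interaction with difficulty. If memory capacity matters more than per-word timing, an established automated reading span task saves writing materials.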